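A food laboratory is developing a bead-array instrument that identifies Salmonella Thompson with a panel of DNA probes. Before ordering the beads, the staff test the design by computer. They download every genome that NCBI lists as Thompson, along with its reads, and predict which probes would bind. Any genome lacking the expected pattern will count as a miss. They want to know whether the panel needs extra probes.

Membership of this test set rests on a prediction computed elsewhere. Running the same program, SeqSero2, on your own assemblies can change roughly one call in twenty, mostly toward a single relative. Those genomes could explain most misses, and adding probes to capture them would make the array detect the wrong serovar.

Therefore, rerun SeqSero2 first. Also run SISTR on assemblies and bettercallsal on reads, setting aside probable mixtures that show multiple serovars and quality warnings. Sort conflicts by alternative serovar and antigen.

For each group, build a tree of the disputed locus (fliC, fljB or rfb), including undisputed Thompson and references for the alternative. Cluster core genome MLST (cgMLST) allele profiles and gene content separately. Remove the group when local calls, tree and clustering all contradict its listing. SISTR's cgMLST label cannot overrule this, because it names the nearest reference even when antigens differ.

Score the probes with and without groups that only genome similarity would rename. Evidence for the conflict rate is narrow, so measure yours and confirm representatives with antisera.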